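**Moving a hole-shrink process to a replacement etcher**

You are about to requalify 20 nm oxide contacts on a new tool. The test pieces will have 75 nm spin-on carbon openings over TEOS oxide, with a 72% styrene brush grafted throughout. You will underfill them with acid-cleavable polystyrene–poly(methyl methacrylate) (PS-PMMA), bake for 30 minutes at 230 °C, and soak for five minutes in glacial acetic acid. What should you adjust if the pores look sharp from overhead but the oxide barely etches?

One brush is covering two different materials. On flat samples, it leaves carbon PS-wetting and oxide PMMA-wetting. In these underfilled holes, development leaves a polymer plug tens of nanometers thick that overhead imaging misses.

Cross-section a developed piece and a brush-only template for transmission electron microscopy.

- If both contain thick residue, rinse the brush better and section again.
- If only the developed piece does, divide its plug thickness by the in-hole rate of a directional oxygen etch. Add overetch and confirm that enough mask is left.
- If just a thin brush layer remains, retain the short clean.

For this stack, 10 seconds of inductively coupled oxygen plasma, 210 seconds of CHF3 and a tetramethylammonium hydroxide strip transfers the holes. Recalibrate those times on your tool.

*"Does anybody actually know why the plug forms?"*

Not for certain. The wetting mismatch is the best guess, since in simulations it traps PS beneath the cylinder. If your floor prefers PMMA, try a neutral or PS-wetting one on a spare piece and section it. Qualify the tool now with the measured etch.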